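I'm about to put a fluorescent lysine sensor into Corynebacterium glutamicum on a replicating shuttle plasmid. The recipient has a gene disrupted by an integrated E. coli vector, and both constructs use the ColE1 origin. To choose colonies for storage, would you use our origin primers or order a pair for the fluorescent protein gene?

Colony PCR is the usual check, but your origin primers also match the recipient's chromosome, and reporter primers cannot show where the gene resides. In engineered Bacillus subtilis, shared vector DNA may allow integration, giving resistant clones without free plasmid. Treat that as a risk in Corynebacterium too.

Order the reporter pair and check that untransformed cells give no band. Then run uncut and digested minipreps from several positives beside the original sensor plasmid. Store only clones showing free plasmid and all the expected fragments.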